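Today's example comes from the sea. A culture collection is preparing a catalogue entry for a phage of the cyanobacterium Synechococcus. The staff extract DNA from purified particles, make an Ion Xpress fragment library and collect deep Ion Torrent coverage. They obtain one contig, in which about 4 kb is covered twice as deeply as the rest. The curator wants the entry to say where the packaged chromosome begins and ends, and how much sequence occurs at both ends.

Doubled coverage suggests that two copies of a terminal repeat have collapsed into one. First confirm that reads bridge the contig ends, which makes the assembly a circle cut at an arbitrary point.

Next, at every base, divide mean coverage over the following 100 bp by that over the preceding 100 bp. Look for a local maximum above 1.8 followed by a minimum below 1/1.8. At each, one window must exceed 1.8 times the genome's mean coverage. Then count read edges at each position and take the strongest peak near each boundary.

Now, suppose those peaks are sharp and sit beside the coverage steps. Are we finished? No, because both signals come from the same fragments. If the outermost DNA is scarce in the library, they move inward together, and another library made the same way can repeat the mistake. With this preparation, one end can be right while the other falls about 75 bp short. The evidence is narrow and the cause unknown, so you cannot simply add 75 or treat it as a ceiling.

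Go back to the virion DNA. For each end, design a primer inside the repeat, 150–250 bp from the candidate and facing outward. Sanger-sequence that DNA directly, reading well beyond the prediction. The primer binds both repeat copies. One template runs out while the other continues into the genome, so the signal roughly halves, and the polymerase adds an untemplated A. The base before that A is your terminus. Recalculate the repeat length from the two confirmed ends.

If the catalogue cannot wait, call both positions approximate, say that either could lie roughly 75 bp further out, and list the repeat length as a likely minimum. A close relative's verified ends may reveal a shortfall, but peak width and replicate agreement give you no error margin.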